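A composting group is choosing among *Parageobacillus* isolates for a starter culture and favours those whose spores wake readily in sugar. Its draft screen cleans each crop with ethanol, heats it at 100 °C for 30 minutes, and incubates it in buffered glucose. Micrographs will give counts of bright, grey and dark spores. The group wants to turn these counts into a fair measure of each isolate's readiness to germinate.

A spore turns from bright to grey or dark as it germinates and takes up water. If k of n spores have changed, the germinated fraction is p = k/n. Treating spores as independent gives a binomial standard error of √[p(1−p)/n].

That fraction also depends on handling. Write p ≈ r × a, where r is the fraction capable of answering glucose and a is the share of those that pretreatment leaves ready to do so. The count estimates r only when a is near one.

After water washing alone, a is near zero. Either ethanol or heat raises it. One might expect both to raise it further, but ethanol followed by standard heating returns it to near zero, even with washes between. Then p is small whatever r may be, and counting more spores cannot separate good isolates from poor ones. The screen must therefore use only one activation, which leads to this procedure.

1. Sporulate three independent crops per isolate for four days at 55 °C, since harvest age and temperature also change the response.
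2. Split each water-washed crop four ways. Leave one part untreated. Give the second 50% ethanol for one hour at 25 °C and four water washes. Heat the third at 100 °C for 30 minutes and put it on ice. Give the fourth ethanol and then heat, purely as a check.
3. Hold all parts at 55 °C with and without 100 mM glucose.
4. Classify 100–150 spores at zero and four hours, treating fractions under about 0.05 as below quantification.
5. Compare isolates under the same single activation, and reserve time courses for treatments that respond.
6. Plate nonresponders on rich agar, because p does not measure viability.

The mechanism is unproven, and the evidence comes from one laboratory. The four-way split shows whether these isolates follow the pattern, although behaviour in compost needs separate testing.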